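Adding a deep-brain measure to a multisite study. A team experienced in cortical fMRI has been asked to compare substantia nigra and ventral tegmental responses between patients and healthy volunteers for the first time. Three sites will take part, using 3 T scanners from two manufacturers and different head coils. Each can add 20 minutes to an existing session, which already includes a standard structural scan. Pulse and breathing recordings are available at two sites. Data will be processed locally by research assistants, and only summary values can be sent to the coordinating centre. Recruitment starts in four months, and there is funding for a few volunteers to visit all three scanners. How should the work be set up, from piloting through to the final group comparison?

Use one acquisition protocol and one automated, containerised pipeline, and recruit patients and controls in similar proportions at every site. Above all, standardise how the nuclei are defined, because local differences in outlining will be invisible in the summaries.

- In month one, match the sequences. Start near 2 mm isotropic, TR 1.5 to 2 seconds, TE 30 ms and multiband 2 or 3, since high acceleration costs midbrain signal. Allow two seven-minute task runs, one minute for reversed phase encoding and five for a neuromelanin scan. Get pulse and breathing equipment for the third site if possible.
- In month two, scan four or five travelling volunteers everywhere, twice if affordable. Check midbrain temporal signal-to-noise, distortion and task response. This will expose gross problems but won't calibrate sites. Obtain consent to share these images.
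- In month three, fix the pipeline. Use a probabilistic atlas such as CIT168, registration refined around the midbrain, and weighted means from unsmoothed data. For the primary analysis, avoid hand drawing and picking the strongest voxels, which can turn rater or noise differences into group effects. An atlas may also fit one group worse, so as a check, add individual masks outlined blind to diagnosis on the neuromelanin scan, changing nothing else. Use motion and cerebrospinal fluid regressors everywhere, with recorded physiology as a sensitivity analysis.
- In month four, have every assistant process the same pilot data and obtain matching values. Train them to check mask overlays blind to diagnosis, then preregister the primary mask, contrast, exclusions and sample size.

During recruitment, export each person's estimates by run and mask, with voxel counts, signal-to-noise, motion, medication and smoking status. Review these monthly by site and group, and keep the images available locally for reruns.

For the final comparison, model group, site, age, sex and motion, correct for testing two regions, and show each site's effect. If only group summaries may leave, fit that model locally without the site term and combine the effects by inverse-variance meta-analysis. State a difference firmly only if its direction and rough size hold under both masks, and otherwise report it as dependent on the method. Should piloting show that the nuclei can't be separated reliably, make a combined region your primary outcome.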